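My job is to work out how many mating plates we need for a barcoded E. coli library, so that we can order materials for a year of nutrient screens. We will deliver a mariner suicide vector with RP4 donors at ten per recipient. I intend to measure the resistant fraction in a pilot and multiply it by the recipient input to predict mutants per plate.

That shortcut would overlook lost recipients and could leave me badly short of mutants. Our vector lacks entry exclusion, so this many donors sharply reduce recoverable E. coli. I should first put trbK inside the transposon to protect them, using BBa_J23108 and a ribosome-binding site designed for 50,000 De Novo DNA units. That gives roughly thirtyfold more mutants at 10:1. I will pilot the new vector on LB agar for 5 hours at 30°C, counterselect donors and base the order on unique insertions recovered per plate.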